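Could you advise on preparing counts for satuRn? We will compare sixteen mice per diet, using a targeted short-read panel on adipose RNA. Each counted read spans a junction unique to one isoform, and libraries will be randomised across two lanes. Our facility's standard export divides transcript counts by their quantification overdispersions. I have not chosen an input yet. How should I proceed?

The usual concern is satuRn's weakness with three to five replicates, where diffSplice is preferable, but you have sixteen.

What catches my eye is a correction travelling between models. Division helps edgeR, yet can worsen satuRn's rankings, so satuRn normally gets raw estimates. Distorted shares and totals are the suspected reason. Labs differ on this, so check it against known switches whenever you analyse ambiguous reads.

For division to do harm, though, it must change the counts. These divisors measure extra uncertainty from reads that fit several isoforms, and each of your reads fits exactly one. Your divisors will therefore be essentially one, making the export effectively raw already. Load the standard table with its gene identifiers, filter low counts as usual, and run satuRn on the diet contrast with empirical P-values.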